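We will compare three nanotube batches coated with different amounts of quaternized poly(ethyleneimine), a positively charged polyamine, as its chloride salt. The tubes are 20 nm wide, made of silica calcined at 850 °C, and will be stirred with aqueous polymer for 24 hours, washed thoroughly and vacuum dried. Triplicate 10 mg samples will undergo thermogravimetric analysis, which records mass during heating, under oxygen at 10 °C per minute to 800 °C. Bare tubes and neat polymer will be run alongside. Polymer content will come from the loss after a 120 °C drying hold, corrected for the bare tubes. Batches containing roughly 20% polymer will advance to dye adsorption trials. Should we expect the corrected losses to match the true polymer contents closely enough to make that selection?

The calculation assumes that the silica loses the same mass whether or not it has been coated. Is that true? Calcining at 850 °C removes most surface hydroxyl groups, but a day in water can restore some, and any unquaternized amines could speed that up. Those groups would survive the drying hold, then condense and leave as water during the ramp. If the bare tubes never get wet, that water would be counted as polymer.

How much could it be? I don't have the surface area, so I will assume 300 square metres per gram. A fully hydroxylated surface carries about five groups per square nanometre, which gives 2.5 millimoles per gram. Two groups yield one water molecule, so the loss is about 22 milligrams per gram of silica. In a sample that is four-fifths silica, that is under two percentage points. Even doubling the area gives under four, and both figures assume complete recovery from a surface with no hydroxyls. Recovery after such hot calcination is usually slow and partial, and all three batches would shift in the same direction.

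Could the polymer turn into something that stays in the pan? Quaternary ammonium chlorides break down into volatile products and some char. Char would matter under nitrogen, but oxygen at up to 800 °C should burn it off, and diffusion through such tiny tubes is fast. Chloride leaves mainly as alkyl chloride or hydrogen chloride, and the neat polymer run will reveal any ash.

What about moisture gained after vacuum drying? The salt is hygroscopic, but counting from the end of the 120 °C hold excludes most of that water. Even if the polymer retained 5% of its weight, that would add only one point, against an expected loss of about 2 milligrams that is easily weighed.

I am fairly confident that the corrected losses will fall within a couple of percentage points of the true contents. That is close enough to select batches at roughly 20%, so go ahead as planned.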